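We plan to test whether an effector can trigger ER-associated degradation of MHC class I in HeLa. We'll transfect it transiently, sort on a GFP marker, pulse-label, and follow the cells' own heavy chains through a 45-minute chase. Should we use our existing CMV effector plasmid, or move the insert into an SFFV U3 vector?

A strong promoter in a turnover assay is worth asking about, because overproduced proteins can swamp the routes that remove them. Class I expressed from CMV can stay largely stable even with its effector attached, probably because there is more substrate than the cell's machinery can process.

For that to happen, the substrate has to be overproduced. Yours comes from the cells' own genes, at its natural level, and CMV would drive only the effector. Recloning would therefore relieve no substrate overload, and would just give you less of the protein whose activity you want to detect. Use the CMV plasmid you have, and carry out the chase as described.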